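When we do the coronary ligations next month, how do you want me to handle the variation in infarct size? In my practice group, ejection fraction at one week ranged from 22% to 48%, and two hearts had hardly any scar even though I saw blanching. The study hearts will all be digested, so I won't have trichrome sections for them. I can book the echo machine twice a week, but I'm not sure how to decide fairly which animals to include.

I'd use an early echo as the entry criterion, with the rules written down before the first surgery. Scan everyone at day 2 or 3, ideally before treatment starts, and include animals with a clearly akinetic anterior wall and apex and an ejection fraction below about 40%. Check that cutoff against your practice scans, particularly the two with little scar. Randomise afterwards, balancing groups by ejection fraction.

Use the second weekly slot for follow-up, and stagger surgeries so everyone is scanned at the same interval. Keep isoflurane around 1 to 1.5%, temperature at 37°C and, for mice, heart rate above 400. Trace the long axis, since M-mode misrepresents regional infarcts, and have the scans read blind.

If you're comparing genotypes or treating before that scan, excluding on function could hide a real effect. In that case, use plasma troponin I at 24 hours to exclude only failed ligations, or keep everyone if the intervention could alter the initial injury.

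Your nearly scarless hearts probably had a missed artery or loose knot. Tie consistently about 2 mm below the left auricle, and look for pallor that persists and reaches the apex, plus ST elevation if you have ECG.

Allow roughly 30% extra animals for deaths and exclusions, and report both by group. Photograph and weigh each heart before digestion so you still have a record of the scar.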